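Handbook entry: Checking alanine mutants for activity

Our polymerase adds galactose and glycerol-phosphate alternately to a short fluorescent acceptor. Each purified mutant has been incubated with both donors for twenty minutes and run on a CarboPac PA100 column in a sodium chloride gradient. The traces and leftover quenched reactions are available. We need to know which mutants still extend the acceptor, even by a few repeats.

1. Score short extensions by polyacrylamide gel electrophoresis. Galactose shortens column retention and glycerol-phosphate lengthens it, so an acceptor can gain five or more repeats while its peak barely moves.
2. Confirm that known short products separate from acceptor on a 25% gel, because single-repeat resolution is not guaranteed.
3. React 25–50 nM enzyme with 50–250 µM acceptor and 5 mM of each donor. Low enzyme limits chains started without acceptor.
4. Include no-enzyme, no-acceptor, wild-type and single-donor controls, since tag and charge both affect band position.
5. Mix quenched samples with an equal volume of 2 M sucrose so they sink, and load beside unreacted acceptor.
6. Image fluorescence before staining with Alcian blue and silver. Staining is established but may miss very short chains, which the tag should reveal.
7. Call a mutant active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls.
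8. Reserve anion exchange for single transfers and longer polymers, which do shift. Evidence covers one polymer family and column type, so check other systems with standards.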